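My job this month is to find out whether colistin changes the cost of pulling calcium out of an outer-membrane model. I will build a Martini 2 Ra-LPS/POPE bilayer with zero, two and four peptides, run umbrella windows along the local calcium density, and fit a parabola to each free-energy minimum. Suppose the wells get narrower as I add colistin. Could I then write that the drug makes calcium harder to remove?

Not from that alone. Removing calcium freezes this model's ions, core sugars and water, and with colistin less removal is needed. That probably explains narrower wells. Atomistically, one colistin slightly softens the profile, though both resolution and parameters differ. Convergence checks don't test for freezing, so I'll plot every window's lipid A phosphate root-mean-square fluctuation against calcium density, beside an unbiased, peptide-free baseline. In fitted or sluggish windows, I'll look for sharp spots in time-averaged headgroup water density. I'll call comparisons involving frozen windows confounded, and claim no direction until another force field confirms it.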